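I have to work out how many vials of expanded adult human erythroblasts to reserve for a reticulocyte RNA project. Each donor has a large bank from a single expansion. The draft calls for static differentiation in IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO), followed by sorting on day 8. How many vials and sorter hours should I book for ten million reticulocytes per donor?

Variation between expansion batches would be the usual concern, but each donor's vials all come from one.

My arithmetic, though, treats a conversion efficiency as a constant of the cells, when it also belongs to the conditions. If a default condition depresses it, every budget built on it is inflated, and a pilot under that same condition simply confirms the inflated budget.

The default here is IMDM. At roughly 25% enucleation, I would sort forty million cells to get ten million, before losses. At 50%, twenty million would do. I could be booking double the sorter time and wasting vials.

The basal medium itself restricts differentiation, even with 10% plasma, so I must choose it first. Human plasma-like medium (HPLM) gives over 50% on day 8, and more cells, although the finding is unexplained and from one laboratory. I'll pilot three donors in HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshing on days 3 and 6. Then I'll calculate viable count × enucleated fraction ÷ cells seeded, and reserve vials from that yield, allowing for sorting losses.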